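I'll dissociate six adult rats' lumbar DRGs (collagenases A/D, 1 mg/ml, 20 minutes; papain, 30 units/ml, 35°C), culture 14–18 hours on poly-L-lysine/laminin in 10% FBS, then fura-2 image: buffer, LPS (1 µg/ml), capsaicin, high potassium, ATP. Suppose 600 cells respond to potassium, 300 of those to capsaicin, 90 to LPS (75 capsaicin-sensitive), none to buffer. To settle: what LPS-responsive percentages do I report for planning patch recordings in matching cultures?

Report LPS responses in 15% of neurons overall (90/600), 25% of capsaicin-sensitive neurons (75/300) and 5% of capsaicin-insensitive neurons (15/300). Of the LPS responders, 83% (75/90) are capsaicin-sensitive.

The potassium response defines the viable neurons for the denominator, leaving out cells that respond only to ATP, which are probably glia. The lack of buffer responses argues against a solution-change artefact.

Could the enzymes or overnight culture alter which cells carry TLR4? That would matter if these percentages were meant to describe intact ganglia. The patch recordings will use the same digestion and the same 14–18 hours in culture, so any such shift is already built into the numbers, and no adjustment is needed.

For planning, expect roughly one calcium responder per seven unselected neurons, or one per four capsaicin-sensitive neurons. Sampling ten responders would take about 67 or 40 successful recordings, respectively. List the six per-rat percentages beside the pooled figures, and target small to medium neurons, confirming capsaicin sensitivity at the end of each recording.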